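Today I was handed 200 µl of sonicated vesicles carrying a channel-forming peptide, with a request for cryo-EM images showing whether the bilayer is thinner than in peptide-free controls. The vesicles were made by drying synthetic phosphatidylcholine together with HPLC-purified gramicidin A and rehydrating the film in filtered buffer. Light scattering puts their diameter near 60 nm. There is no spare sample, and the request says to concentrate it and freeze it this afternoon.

Do these need a sizing column first? I would collect the void peak if they were affinity-captured from broken cells, since those preparations can image badly despite washing, probably from residual protein, protease and small fragments. But these were assembled from pure lipid and a pure peptide that stays in the bilayer. They have never met lysate or protease, so that background has no source, and a column would just cost sample. I'll concentrate as requested, freeze the controls identically and screen blot times for thin ice.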